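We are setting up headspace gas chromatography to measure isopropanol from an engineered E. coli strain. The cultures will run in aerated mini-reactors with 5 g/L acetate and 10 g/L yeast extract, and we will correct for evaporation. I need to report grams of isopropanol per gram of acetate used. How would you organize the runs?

Run your medium in triplicate with and without acetate first. In one diol-producing E. coli strain, yeast extract supplies almost all the product, so your isopropanol needs checking. Calculate yield as the titer difference divided by acetate consumed.

If acetate clearly raises the titer, keep the medium and report that net yield. Otherwise, subtraction leaves little to report. The remedy for the diol strain is defined medium with 5 g/L acetate, vitamins and one initial 0.88 g/L dose of aspartate, though it may not transfer to isopropanol. If your titers match, try that recipe next, with its own acetate-free control.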